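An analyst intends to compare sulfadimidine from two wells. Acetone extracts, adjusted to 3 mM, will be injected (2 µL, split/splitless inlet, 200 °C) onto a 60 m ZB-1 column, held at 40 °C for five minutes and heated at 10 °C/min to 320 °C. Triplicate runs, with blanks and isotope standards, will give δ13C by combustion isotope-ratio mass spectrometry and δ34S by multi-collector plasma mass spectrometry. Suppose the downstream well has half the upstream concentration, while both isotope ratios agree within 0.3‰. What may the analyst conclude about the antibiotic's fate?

Sulfadimidine is polar and heat-sensitive, so inlet breakdown could fractionate it. However, brief exposure to 200 °C, around its melting point, is fairly mild. Both extracts are injected identically at 3 mM, so any modest bias should cancel between wells, and the standards will reveal offsets. The agreement is credible.

If degradation had removed half, a shift below 0.3‰ would require enrichment factors smaller in magnitude than roughly 0.4‰ (0.3/ln 2) for both elements. Assuming a common source and flow path, the analyst may conclude that there is no isotopic evidence of degradation. The decline is consistent with dilution or sorption, although transformation that barely fractionates carbon or sulfur remains possible.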